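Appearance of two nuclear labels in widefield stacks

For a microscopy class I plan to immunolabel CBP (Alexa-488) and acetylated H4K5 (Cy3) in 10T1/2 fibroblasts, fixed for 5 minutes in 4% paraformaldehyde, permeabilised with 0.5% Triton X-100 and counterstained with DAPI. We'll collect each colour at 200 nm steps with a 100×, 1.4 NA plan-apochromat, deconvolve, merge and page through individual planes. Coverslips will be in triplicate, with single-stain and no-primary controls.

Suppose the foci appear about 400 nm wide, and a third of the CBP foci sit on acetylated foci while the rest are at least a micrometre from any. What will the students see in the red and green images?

The fixative and detergent act first. Five minutes in paraformaldehyde is a light fixation, so Triton could wash out some mobile CBP as well as opening membranes. Formaldehyde also reacts with lysines, although the acetylated lysine itself is protected and histones remain in chromatin. These effects would mainly alter brightness and diffuse background, and are unlikely to rearrange retained foci by a micrometre.

The dyes can also appear in the wrong channel. Alexa-488 can leak into the Cy3 image, and UV exposure can convert some DAPI to a green-emitting form. Leakage would give every comparably bright CBP focus a red partner, whereas two thirds have none, and the single stains check it directly. Converted DAPI would trace the large, recognisable mouse chromocentres and should be faint at ordinary exposures, especially if DAPI is collected last.

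The objective, oil, coverslip and mountant can displace one colour relative to the other. With a plan-apochromat and these flat cells, rough expectations are tens of nanometres laterally and up to about one 200 nm step axially. The foci are 400 nm wide and longer still in depth, so such a shift could add a coloured fringe or move the brightest plane by a step. It could neither separate a coincident pair nor bridge a micrometre.

Students will therefore see punctate nuclei in both images, with each focus persisting through several planes. About a third of the green CBP foci will have a red spot at essentially the same position and depth, appearing yellow, orange or yellow-green in the merge according to relative brightness. The other two thirds will stay green and clearly separate, while acetylated foci without CBP will stay red. The overlap shows a shared location at optical resolution, without establishing molecular contact.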